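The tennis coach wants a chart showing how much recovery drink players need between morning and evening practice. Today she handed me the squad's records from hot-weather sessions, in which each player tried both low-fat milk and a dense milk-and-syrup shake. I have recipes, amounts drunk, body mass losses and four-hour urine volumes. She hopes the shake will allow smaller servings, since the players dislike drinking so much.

Most people would divide each player's water deficit by (intake − urine)/intake and print the chart. That could leave my shake drinkers short. Dense milk drinks can be poorly absorbed after heavy exercise, even by people who normally tolerate milk, and that fraction credits water lost in stool as retained.

Nobody recorded stools, so my existing figures are upper bounds. I'll ask about bowel movements after each drink, including later diarrhoea. I'll also work out what would erase any advantage: at equal water intake, every 100 ml of urine saved disappears with about 110–130 g of extra stool.

Before shrinking servings, I want repeat sessions with stools weighed. From water consumed, excluding solids, I'll subtract urine, sweat, respiratory losses and stool mass multiplied by 0.75 to 0.90. I'll compare each player with themselves, because a squad average could hide someone who loses a great deal.

There is too little evidence to borrow a standard correction. The chart gets smaller shake servings only if the advantage survives that whole range and holds when we try those servings.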